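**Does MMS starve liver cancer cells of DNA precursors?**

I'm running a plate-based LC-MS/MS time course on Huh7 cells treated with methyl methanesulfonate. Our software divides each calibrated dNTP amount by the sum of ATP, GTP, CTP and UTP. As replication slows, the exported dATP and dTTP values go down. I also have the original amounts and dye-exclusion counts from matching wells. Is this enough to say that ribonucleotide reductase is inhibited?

Not yet. MMS can double or triple NTPs per cell, shrinking those ratios without depleting anything. When replication slows and the reductase keeps working, some dNTPs should actually build up.

Divide summed NTPs by your dye-excluding cell counts. Keep the software's ratios only if that value matches untreated wells. Otherwise, compare each dNTP per intact cell. Avoid amounts per well, because cell death also mimics depletion. Suspect restricted supply only if several dNTPs remain markedly low.

Labs get mixed results on which pools rise, so check all four in your line.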